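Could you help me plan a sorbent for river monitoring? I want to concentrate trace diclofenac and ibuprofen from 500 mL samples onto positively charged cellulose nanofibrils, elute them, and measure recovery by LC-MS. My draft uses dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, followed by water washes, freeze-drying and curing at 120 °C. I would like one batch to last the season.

Change the reaction to pH 8 before committing a season's material. Your sequence is known to leave essentially no silane on at least one variety of cellulose nanofibril, so poor recovery could simply mean that you had packed bare cellulose. Treated at pH 8, that variety becomes cationic and holds its silane through water and ethanol.

Bring the silane solution to pH 8 and give it 2 h of mixing at room temperature. Stir in the fibrils for 24 h, centrifuge, wash well with water, freeze-dry, and cure at your 120 °C for 1–3 h.

Try this on a small portion first, with a pH 4 portion beside it in case your fibrils differ. After water and ethanol washes, a usable portion shows a positive zeta potential and stronger infrared bands near 2850 and 1467 cm⁻¹ than untreated cellulose.

Expect some particles near 10 µm when choosing frits, and run eluent blanks and spiked samples as usual. Unless the acidic portion passes, make the season's supply at pH 8 once its test portion does.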